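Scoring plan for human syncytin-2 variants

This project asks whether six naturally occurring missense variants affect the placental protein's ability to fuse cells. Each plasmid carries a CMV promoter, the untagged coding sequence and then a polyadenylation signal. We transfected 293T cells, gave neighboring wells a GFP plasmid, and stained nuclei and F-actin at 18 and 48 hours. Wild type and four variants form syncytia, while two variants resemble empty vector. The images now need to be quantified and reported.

Score the existing images and use them for the activity calls. A negative would need retesting in another construct if the ORF had been followed by IRES-GFP or joined to a tag, since either can hide weak fusion in well-transfected cells. Here each untagged coding sequence is already alone on its transcript, and the GFP plasmid went into different wells. No recloning is needed. Fusion by wild type also establishes that these cells support the assay.

For each time point, record syncytium frequency alongside the empty-vector background. For every construct that fuses, measure at least 30 syncytia across four wells, averaging two diameter measurements per syncytium. Apply a Kruskal-Wallis test, followed by Dunn's comparisons with wild type.

Report the two variants that remain at background as showing no detectable fusion in 293T cells through 48 hours. Then examine their expression and delivery to the cell surface, because the images cannot distinguish a defect in fusion itself from a protein that never reaches the membrane.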